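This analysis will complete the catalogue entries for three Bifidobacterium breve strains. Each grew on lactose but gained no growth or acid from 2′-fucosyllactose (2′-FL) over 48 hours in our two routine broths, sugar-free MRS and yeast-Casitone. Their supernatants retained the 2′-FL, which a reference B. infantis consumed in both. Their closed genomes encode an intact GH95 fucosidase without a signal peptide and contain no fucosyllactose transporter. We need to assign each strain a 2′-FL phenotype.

A fucosidase gene in an apparent non-user sometimes signals that the medium is hiding activity. Certain clostridia, on limited evidence, can look negative in Reinforced Clostridial Medium and still consume 2′-FL in yeast-Casitone. That concern applies mainly when the enzyme can reach the sugar, through either secretion or a transporter that brings the sugar inside.

These strains have an intracellular enzyme and no such transporter. They are not expected to grow alone on 2′-FL, so we will accept the negative readings and test no further media.

For each strain and broth, we will subtract the area under the no-sugar growth curve from the area with 2′-FL and report the difference with its replicate variation. We will tabulate acids against the no-sugar controls and residual 2′-FL against uninoculated broth, showing the lactose and reference cultures alongside.

Each entry will read "use not detected", followed by the media, sugar concentration and incubation time. It will note the GH95 gene and the missing transporter, and specify that the phenotype applies to pure culture.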